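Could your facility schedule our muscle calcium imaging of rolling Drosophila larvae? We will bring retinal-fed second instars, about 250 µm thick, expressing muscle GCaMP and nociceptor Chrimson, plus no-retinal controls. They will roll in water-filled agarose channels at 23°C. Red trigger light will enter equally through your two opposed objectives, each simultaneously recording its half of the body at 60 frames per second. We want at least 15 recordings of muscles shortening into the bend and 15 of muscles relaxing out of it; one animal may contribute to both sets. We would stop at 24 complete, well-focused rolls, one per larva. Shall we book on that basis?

Two sets of 15 from 24 larvae would be a problem if each roll supplied only one kind of event. A rolling larva, however, holds a C-shaped bend while its body rotates about the long axis, so muscles around the circumference pass successively into and out of the concave side. A complete roll therefore contains both shortening and relaxation. Since one animal may count toward both sets, 24 rolls offer up to 24 recordings of each, and nine could prove unusable for either purpose before that target was missed. Incomplete and blurred rolls are already excluded from the count.

The optics could undermine this if the larvae consistently bent so that one phase was hidden. Equal red illumination from both sides gives little reason for a light-imposed bias, and simultaneous recording of both halves makes any preferred direction much less important. Each objective needs to reach only about 125 µm, with the body wall muscles lying near the surface. For a roll lasting around a second, 60 frames per second gives dozens of frames, so GCaMP kinetics are more likely than the camera to limit timing.

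Blue GCaMP excitation can also activate Chrimson, creating a risk that some larvae roll before the red trigger. That would matter for measuring response latency, but the aim here is to see muscles during rolling, and an early roll is still driven by the same nociceptors. The no-retinal controls will help show whether light or confinement provokes movement independently. Water-filled agarose channels at 23°C keep the animals hydrated and near the focal range, and reluctant rollers would lengthen the session without reducing the final sample.

Yes, book on that basis, stopping at 24 complete, well-focused rolls.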